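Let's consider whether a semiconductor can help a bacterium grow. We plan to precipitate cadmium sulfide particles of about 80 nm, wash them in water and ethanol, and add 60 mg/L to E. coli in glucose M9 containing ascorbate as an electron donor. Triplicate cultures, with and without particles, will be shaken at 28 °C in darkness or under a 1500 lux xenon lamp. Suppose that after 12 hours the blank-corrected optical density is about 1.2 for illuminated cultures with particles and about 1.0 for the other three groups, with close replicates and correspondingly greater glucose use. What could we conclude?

My first question is whether optical density still tracks cells here, since it assumes that nothing else in the suspension changes its scattering. Cadmium sulfide absorbs little at 600 nm, beyond its band edge near 520 nm, but it does scatter and can aggregate or stick to cells. That would have to add 0.2 units specifically in the light. The dark particle cultures show no offset, and an optical artefact would not consume extra glucose, so real growth is the better explanation.

Next I wonder about dissolution. The particles contain about 0.4 mM cadmium, enough to matter if much were released, and light can corrode them. However, the sulfide is very insoluble, ascorbate scavenges the holes that drive corrosion, and phosphate limits free cadmium. The dark cultures show no inhibition, and the illuminated ones grow best. Toxicity might be trimming the benefit, but it has not masked it and is a poor explanation for it.

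Could the particles just warm the flask? At 1500 lux the lamp supplies roughly ten watts per square metre, and the extra absorption should warm a shaken culture very little. Light alone also had no effect.

I would conclude that particles and light together increase E. coli growth by about 20% at 12 hours in this medium, while neither does so alone. That is consistent with a photochemical benefit, although it does not demonstrate electron transfer into the cells. Since glucose use rose correspondingly, it also does not show more biomass per unit of glucose.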